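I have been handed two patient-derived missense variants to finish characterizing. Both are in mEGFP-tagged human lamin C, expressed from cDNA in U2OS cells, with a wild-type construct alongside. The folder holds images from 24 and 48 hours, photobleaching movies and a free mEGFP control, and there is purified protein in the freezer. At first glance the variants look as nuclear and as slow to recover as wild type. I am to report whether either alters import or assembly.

My first question is whether something other than assembly could make these proteins look normal. That can happen with farnesylated lamins, where the lipid holds a defective protein at the envelope and restricts its movement, misleading both imaging and photobleaching. With lamin B1, I would want every construct with and without a working CaaX motif.

These constructs are lamin C, though. It has no CaaX motif and is never farnesylated, and its cDNA cannot produce prelamin A. There is no anchor to remove, so the three lamin constructs I have are the right set and I can compare them directly.

1. I will select cells of similar brightness, so that expression level does not pass for an effect of the variant.
2. I will count about 200 cells per construct at each time point. Cells with at least 75% of their signal in the nucleus or the cytoplasm go into that class, and the rest are mixed. Having both days should help me spot delayed accumulation.
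3. I will sort the movies into rim, nucleoplasm and, where there is signal, cytoplasm. Within each group I will calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). Where a circular spot of radius w recovers with half-time t, I will estimate diffusion as w²/(4t), using free mEGFP as my fast reference.
4. I will leave the purified proteins at 0.1 mg/ml in physiological buffer for an hour and centrifuge them for 20 minutes at 12,000 g. Wild type and a known nonpolymerizing mutant will be my standards for the soluble fraction. Aggregates also sediment, so a pellet will not prove filaments.

If the numbers match wild type, I will report no detectable effect on localization, mobility or sedimentation, noting that the cells' own lamins could still support a weak variant. I have no further cloning to do.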